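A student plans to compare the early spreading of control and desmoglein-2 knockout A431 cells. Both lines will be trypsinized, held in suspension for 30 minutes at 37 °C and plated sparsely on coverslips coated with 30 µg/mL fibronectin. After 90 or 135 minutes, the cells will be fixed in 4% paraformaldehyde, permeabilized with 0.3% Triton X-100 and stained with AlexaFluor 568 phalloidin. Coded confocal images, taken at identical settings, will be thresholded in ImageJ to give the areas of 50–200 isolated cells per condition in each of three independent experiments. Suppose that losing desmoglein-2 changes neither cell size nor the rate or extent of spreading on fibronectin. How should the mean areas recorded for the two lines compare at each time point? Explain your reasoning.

The two lines should have the same mean area, within experimental variation, at both 90 and 135 minutes. Both will probably be larger at 135 minutes, unless spreading has already levelled off.

The projected area of a cell depends on its size and on how far it has flattened. By assumption, neither differs between the lines. Both receive the same trypsinization, recovery period and fibronectin coating, so they start from equivalent conditions. Measuring isolated cells also excludes the effects of neighbours, which matters because desmoglein-2 is a cell–cell adhesion protein.

One might wonder whether the knockout could alter actin staining enough to move the thresholded outline. For that to create a difference in area, the margins of one line would have to be so dim that they were counted as background. However, phalloidin gives a strong signal against a nearly dark coverslip, and the edges of spreading cells are rich in F-actin. A threshold that captures the whole cell therefore falls on a steep intensity step, and a moderate change in brightness barely moves it. As a rough estimate, shifting the edge by 0.1–0.2 µm on a cell with a radius of 15 µm changes its area by only 1–3%, which is small beside the usual variation between experiments. Rearranging actin within that outline would not change the enclosed area.

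Identical imaging settings and coded images further ensure that the lines are measured alike. Individual cells will vary widely, but averaging 50–200 of them should give reasonably stable means. Across the three independent experiments, the knockout-to-control ratio should scatter around 1 at each time point, with both lines gaining a similar amount of area between the two.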